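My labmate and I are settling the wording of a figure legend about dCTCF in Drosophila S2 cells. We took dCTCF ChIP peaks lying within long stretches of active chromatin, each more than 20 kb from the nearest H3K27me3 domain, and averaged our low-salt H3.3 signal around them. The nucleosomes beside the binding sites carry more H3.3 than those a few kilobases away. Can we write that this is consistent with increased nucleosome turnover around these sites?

Yes, that wording fits your data. H3.3 is deposited outside of replication as nucleosomes are replaced, and over most of the genome it is a serviceable indicator of turnover.

There is an exception involving dCTCF, but it depends on location. Where the protein sits at the border of an H3K27me3 domain, low-salt H3.3 peaks a few hundred base pairs to the euchromatic side, while turnover measured by labeling new histones drops below that of the surroundings. For such sites you would need labeling data to assign the direction. Every peak in your set is more than 20 kb from a domain, and dCTCF sites away from borders do not show that disagreement.

Carry on with the ordinary analysis. Center the profiles on the dCTCF summits, compare the neighboring nucleosomes with the distant flanks, and show the uncertainty around the mean. Give your distance criterion in the legend so that readers know which sites you mean, and phrase the conclusion as an inference from H3.3 about the group as a whole.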